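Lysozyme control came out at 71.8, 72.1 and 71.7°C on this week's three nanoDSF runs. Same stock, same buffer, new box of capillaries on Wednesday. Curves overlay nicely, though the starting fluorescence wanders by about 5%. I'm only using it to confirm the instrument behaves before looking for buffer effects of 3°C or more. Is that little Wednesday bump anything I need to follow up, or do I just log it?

Just log it. Your three runs average 71.9°C with a total spread of 0.4°C, which is ordinary run-to-run variation for nanoDSF and far below the 3°C effects you're looking for. There's no reason to blame the new capillaries.

The 5% wander in starting fluorescence is also normal. Small differences in capillaries and loading change the absolute signal, but have little effect on the 350/330 nm ratio or the transition temperature, as your overlaying curves show.

Note the values and the box change, then go ahead with the screen. Keep a lysozyme capillary in each run, and run your protein in duplicate or triplicate alongside its reference buffer at the same ramp rate. I'd only investigate if the control moved by about 1°C, drifted steadily in one direction, or changed curve shape.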